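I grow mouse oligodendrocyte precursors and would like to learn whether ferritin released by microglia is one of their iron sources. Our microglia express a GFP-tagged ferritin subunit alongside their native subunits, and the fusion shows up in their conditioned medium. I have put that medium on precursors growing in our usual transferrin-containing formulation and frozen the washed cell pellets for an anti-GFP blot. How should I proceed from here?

Base your answer on relief of iron starvation. A blot could be blank despite delivery, because a few tags accompany thousands of iron atoms, and tagged cages might enter poorly.

Briefly chelate the precursors, wash, and verify that they remain viable and endocytose normally. In transferrin-free medium, compare untagged, iron-loaded microglial ferritin with iron-free ferritin, matched free iron, and no addition. Measure transferrin receptor mRNA, after confirming that starvation raises it in your cells. A fall with loaded ferritin that the controls cannot match supports delivery, although it leaves the route unproven.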